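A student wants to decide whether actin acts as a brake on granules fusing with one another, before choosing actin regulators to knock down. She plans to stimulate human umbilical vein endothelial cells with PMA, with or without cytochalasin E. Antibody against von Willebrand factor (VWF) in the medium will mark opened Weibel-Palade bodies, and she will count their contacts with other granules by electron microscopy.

**Why does the usual drug-versus-vehicle comparison mislead here?**
It assumes the antibody merely labels. In these cells, drug and antibody together raise contacts about fivefold. The drug alone does not raise them, and antibody alone barely does.

**Doesn't giving both groups antibody cancel its effect?**
No. Only the treated group receives the combination, so she would blame actin loss for something that requires both agents.

**What should she do before choosing knockdowns?**
She should stimulate without antibody, fix, label external VWF with antibody and 10 nm gold, and base her choice on contacts scored in those serial sections.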